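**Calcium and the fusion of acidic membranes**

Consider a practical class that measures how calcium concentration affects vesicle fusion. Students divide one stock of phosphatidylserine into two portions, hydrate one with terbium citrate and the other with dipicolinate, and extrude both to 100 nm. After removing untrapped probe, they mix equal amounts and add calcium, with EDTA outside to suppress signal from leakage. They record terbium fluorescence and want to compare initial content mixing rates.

A mixing signal reflects both fusion and the starting distribution of the probes. When partners differ, as liposomes bearing complementary SNAREs do, exchanging their probes can change the amplitude, and both orientations must be measured.

Here, both populations are protein-free vesicles of the same lipid and size, mixed equally. Exchanging their contents would simply reproduce the original mixture, so the standard analysis applies. Subtract the calcium-free baseline, normalize to a reference with the probes fully mixed in the absence of EDTA, and plot the initial slope against calcium concentration.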